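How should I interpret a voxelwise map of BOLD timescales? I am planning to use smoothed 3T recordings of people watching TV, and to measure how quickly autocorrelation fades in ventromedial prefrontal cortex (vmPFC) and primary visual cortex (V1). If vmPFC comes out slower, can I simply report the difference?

A BOLD autocorrelation curve is built from everything that fluctuates in a voxel, whether neural or not. White noise pulls the curve down, which is why people often assume that poor signal makes a long timescale conservative. In your kind of data, though, vmPFC voxels with worse temporal signal-to-noise ratio (tSNR) tend to stay correlated for longer. Not every lab sees this, so find out whether you do.

Take tSNR as the mean before denoising divided by the standard deviation over time. For each viewer, plot decay time against it, inside each region and across the two. No relation means your original map will do, while a positive one suggests that poor voxels may be underestimated.

If it is reliably negative, regress decay time on tSNR across vmPFC and show the map both ways. Also try the V1 comparison using voxels matched for tSNR. Neither step is proven to get you closer to the truth, and regression can remove real variation. Lead with the differences that survive both analyses.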